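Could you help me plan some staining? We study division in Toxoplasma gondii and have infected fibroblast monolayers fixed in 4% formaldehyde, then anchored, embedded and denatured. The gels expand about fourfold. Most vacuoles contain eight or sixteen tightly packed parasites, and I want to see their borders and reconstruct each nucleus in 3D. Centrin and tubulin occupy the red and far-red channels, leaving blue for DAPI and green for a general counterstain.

Pilot DyLight 488 NHS ester diluted in 3% BSA/PBS, beside a piece of the same gel stained in plain PBS. In Plasmodium-infected red cells, including BSA with the dye reveals host, parasite and nuclear membranes. The customary protein-free buffer instead accentuates dense organelles, regardless of prior blocking. The evidence is slight and does not cover Toxoplasma, so your pilot must decide.

Block both pieces for 30 minutes in 3% BSA, add primaries and wash. Apply 10 µg/mL ester with secondaries and DAPI in the respective diluents, rocking for 2.5 hours in darkness at room temperature. Follow with three 10-minute PBS-Tween washes, re-expansion in water and Airyscan sections every 0.2–0.3 µm. Label the files by diluent.

Adopt BSA if single sections show better parasite borders and nuclear rims. In that case, subtract green from DAPI to sharpen the divisions between nuclei, threshold automatically, and check the surfaces for merging, splitting and interior loss. Don't assume the outlines represent lipid, and validate any automated whole-parasite segmentation independently.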